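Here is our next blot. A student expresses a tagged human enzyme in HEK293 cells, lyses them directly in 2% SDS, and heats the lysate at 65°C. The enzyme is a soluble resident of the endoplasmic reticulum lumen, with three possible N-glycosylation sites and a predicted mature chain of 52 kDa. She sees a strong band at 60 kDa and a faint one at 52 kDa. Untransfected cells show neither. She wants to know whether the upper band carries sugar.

Ask yourselves first whether the preparation could have made that upper band. That happens with proteins that cross the membrane many times. In hot SDS they can aggregate into a sharp band a little above the predicted mass, while their glycosylated monomer runs below it. For those, you would compare with a cold, mild-detergent extract that was never heated before naming anything.

But her enzyme is soluble. It has no membrane-spanning helices to stick together or distort its migration, and soluble proteins rarely give this trouble. She can keep her lysis method and take the ordinary reading. The 60 kDa band is probably glycosylated, and the 52 kDa band is probably the bare chain. At roughly 2 to 3 kDa per glycan, three sites would account for the gap.

So she does the usual test. She heat-denatures the lysate, dilutes the SDS and adds nonionic detergent as the supplier directs, and incubates one portion with PNGase F and another without. If the upper band drops to about 52 kDa only with enzyme, it carries N-linked glycans.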